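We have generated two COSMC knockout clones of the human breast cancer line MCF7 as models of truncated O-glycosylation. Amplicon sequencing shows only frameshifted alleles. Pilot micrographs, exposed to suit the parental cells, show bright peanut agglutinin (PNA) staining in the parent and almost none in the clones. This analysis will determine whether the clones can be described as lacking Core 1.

PNA signal arises from Core 1, which C1GALT1 makes from Tn, together with autofluorescence and unrelated binding. Losing COSMC disables most of that enzyme, but COSMC2, a homolog once thought to be a pseudogene, appears to rescue a small amount. Neither frameshifts nor dark micrographs therefore establish absence. The evidence is lectin-based and covers few lines, so we will test whether it applies to MCF7.

1. **We will establish background.** Our decisive control will be an MCF7 C1GALT1 knockout, which shows PNA binding without Core 1. No-lectin samples will measure autofluorescence, and sugar competition will test only carbohydrate dependence.

2. **We will unmask and stain.** All lines will receive neuraminidase, since sialic acid can hide Core 1, followed by PNA or Vicia villosa agglutinin for Tn. Strong Tn staining will demonstrate truncation without proving it complete.

3. **We will quantify weak signal.** Using flow cytometry at matched settings, we will calculate (clone − C1GALT1 knockout) / (parent − C1GALT1 knockout) from median intensities. Values consistently above zero across independent stainings will be read as probable residual Core 1.

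4. **We will examine the histograms.** A small subset as bright as the parent will suggest a mixed population and prompt recloning. General weak staining will suggest compensation or cross-reactivity, which the synthase knockout helps separate.

5. **We will test the cause.** We will delete COSMC2 in both clones, using guides and genotyping primers that distinguish it from COSMC. A fall to background will implicate it. Expressing COSMC2 in the PNA-negative double knockouts should then bring back some staining.

6. **We will limit our claims.** Ratios will be reported as relative lectin binding, since glycan amounts and carrier proteins require mass spectrometry. If controls are unfinished, we will write "strongly reduced" and mention possible COSMC2-supported synthesis. Work requiring no Core 1 will use verified C1GALT1 or double-chaperone knockouts.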